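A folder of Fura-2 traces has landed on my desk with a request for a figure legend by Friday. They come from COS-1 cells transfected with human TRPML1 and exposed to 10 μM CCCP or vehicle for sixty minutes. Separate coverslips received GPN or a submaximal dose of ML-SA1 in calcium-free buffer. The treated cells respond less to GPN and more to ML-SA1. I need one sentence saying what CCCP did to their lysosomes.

Traces like these arise when ROS keep TRPML1 partly active, draining some calcium while sensitizing the channel to agonist. GPN roughly tracks what remains. ML-SA1 tracks release rate, which scales with channel number × open probability × driving force, so increased opening can outweigh depletion even in transfected cells. Reading both as content would make them seem contradictory.

I'll divide treated by vehicle peaks after subtracting baselines. If GPN stays below one and ML-SA1 above, I'll write, "The opposing changes suggest tonic TRPML1 activation with partial store depletion." Confirming that needs lysosomal patch clamp.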